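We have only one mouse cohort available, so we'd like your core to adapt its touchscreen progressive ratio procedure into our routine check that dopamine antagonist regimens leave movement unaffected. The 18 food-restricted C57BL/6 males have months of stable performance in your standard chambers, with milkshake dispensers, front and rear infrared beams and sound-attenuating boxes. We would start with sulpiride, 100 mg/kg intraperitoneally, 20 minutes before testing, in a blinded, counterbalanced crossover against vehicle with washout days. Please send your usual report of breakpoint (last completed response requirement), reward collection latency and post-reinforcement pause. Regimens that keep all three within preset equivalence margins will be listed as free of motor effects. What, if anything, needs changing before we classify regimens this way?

Stable baselines, blinding and a counterbalanced crossover with washout deal well with individual differences and order effects. Preset equivalence margins also stop noisy data from passing as no effect, provided the confidence intervals must fall inside them.

The harder issue is whether movement could change while all three measures pass. Breakpoint mainly reflects willingness to work, and the post-reinforcement pause mixes motivation with consumption. Collection latency does involve movement, but only a short, cued approach to milkshake by a hungry mouse. Strongly cued actions can survive dopamine blockade that reduces self-initiated activity. A mouse could therefore move around substantially less, yet finish its ratios and collect promptly. Conversely, a purely motivational fall in breakpoint would fail a regimen that spared movement. Tighter margins cannot fix either error.

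The chambers already offer a more direct measure, since their front and rear infrared beams register activity without extra animals or sessions. Counts would need converting to rates, because progressive ratio sessions can vary in length. These rates still depend partly on task engagement and do not test coordination, so they support only a limited claim.

Timing also limits that claim. Sulpiride enters the brain slowly, so a session starting at 20 minutes risks ending before its central effects peak. A pass would apply only to the interval observed.

The crossover can stay, but the classification rule should change before use. Add front and rear beam-break rates to the report as the primary movement outcomes, each with its own preset equivalence margin, and treat the usual three measures as evidence about motivation and task performance. List passing regimens as leaving chamber locomotor activity within those margins at the tested dose and interval, rather than as free of motor effects.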